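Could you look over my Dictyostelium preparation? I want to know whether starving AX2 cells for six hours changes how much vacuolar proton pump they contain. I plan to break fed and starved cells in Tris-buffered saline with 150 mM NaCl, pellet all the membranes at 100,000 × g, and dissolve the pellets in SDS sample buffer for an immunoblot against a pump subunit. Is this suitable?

Yes, your saline is suitable. Salt matters when isolated Dictyostelium vesicles must stay acidic, because preparation in more than about 25 mM monovalent ions clumps them and weakens their gradient. Labs report differing results on that, so anyone measuring pH or weak-base uptake should check their buffer against a low-salt sucrose one.

You, however, are collecting all the membranes and dissolving them in SDS. A vesicle contributes the same protein to the blot whether it was acidic or neutral, single or clumped.

1. Harvest equal numbers of fed and starved cells from at least three independent cultures.
2. Lyse them identically in cold saline with protease inhibitors.
3. Pellet the membranes at 100,000 × g, treating every sample alike.
4. Solubilize each pellet completely, measure protein with a detergent-compatible assay, and load equal amounts.
5. Quantify the subunit within the linear range of detection, normalizing to a total-protein stain.

Go ahead with the Tris-buffered saline as planned, and compare the normalized bands between fed and starved cells.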